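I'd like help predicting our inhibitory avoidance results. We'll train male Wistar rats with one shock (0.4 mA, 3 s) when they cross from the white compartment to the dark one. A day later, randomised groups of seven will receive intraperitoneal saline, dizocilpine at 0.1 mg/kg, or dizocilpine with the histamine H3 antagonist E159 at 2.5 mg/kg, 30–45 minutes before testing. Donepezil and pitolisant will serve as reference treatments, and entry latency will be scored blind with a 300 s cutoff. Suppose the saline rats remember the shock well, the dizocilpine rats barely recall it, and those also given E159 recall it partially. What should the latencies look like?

Rats that remember the shock hesitate to enter the dark compartment, so better recall means longer latency. Dizocilpine can also hasten entry by increasing activity, but stimulation is usually mild at 0.1 mg/kg in males, and both dizocilpine groups receive the same dose, so it should not alter the expected order. With seven rats per group, expect wide scatter and some scores at the cutoff, making medians the best summary.

As rough estimates, all groups should enter within 10–30 s during training. At testing, expect saline rats at 250–300 s, dizocilpine rats at 20–60 s, and rats also given E159 in between, at around 100–200 s.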